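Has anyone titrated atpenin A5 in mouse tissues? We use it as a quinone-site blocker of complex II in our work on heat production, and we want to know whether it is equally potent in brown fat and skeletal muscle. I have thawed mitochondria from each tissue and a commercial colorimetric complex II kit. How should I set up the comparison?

Such kits generally supply a quinone analogue, which can compete with atpenin and raise its apparent IC50. Leave out added quinone and titrate succinate:cytochrome c reductase instead, monitoring 550 nm with 10 mM succinate, 1 mM cyanide and 45 µM oxidized cytochrome c. Load the same uninhibited complex II activity from each tissue, since more enzyme can require more inhibitor.

Run parallel curves on 20 mM glycerol-3-phosphate, whose electrons pass through native quinone and complex III while avoiding complex II. Credit the inhibition to complex II only if these curves need much more atpenin.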